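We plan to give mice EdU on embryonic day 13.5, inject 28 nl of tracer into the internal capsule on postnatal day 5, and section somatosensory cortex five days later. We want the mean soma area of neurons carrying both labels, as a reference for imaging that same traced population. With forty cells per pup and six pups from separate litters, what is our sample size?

It is six. Your design resembles a risky one, because a small injection reaches only part of a population. That misleads when the unreached cells are assigned an identity. Calling them intra-telencephalic sweeps in the missed, non-callosal day 12.5 cohort and can reverse the apparent birth order, which is why such classification needs early callosal filling.

You, however, are describing only the traced population, and no conclusion concerns an unlabeled cell. Keep your injection as planned. Average the forty measurements within each pup, since cells from one brain aren't independent, and report the mean and confidence interval of those six averages.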